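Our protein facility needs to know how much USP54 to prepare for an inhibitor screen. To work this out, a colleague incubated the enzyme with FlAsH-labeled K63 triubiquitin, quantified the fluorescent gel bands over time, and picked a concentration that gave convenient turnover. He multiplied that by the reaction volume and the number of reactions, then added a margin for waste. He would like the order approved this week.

The order should wait, because its key input was measured in the presence of FlAsH, which impairs USP54. He may be requesting extra protein merely to offset the dye, and would then screen compounds against an already compromised enzyme. There is no established correction to apply to his total.

He can get a provisional figure from unlabeled trimer on Coomassie gels, trying 300 nM enzyme with 3 µM chains first. For the screen itself, he should build trimer bearing a lone cysteine in the proximal ubiquitin's C-terminal tail, attach TAMRA–maleimide and remove the excess dye. That substrate must keep pace with unlabeled chains under identical conditions before he settles the enzyme concentration.

Next, he should fit the surviving fraction to exp(−k_obs·t) under the screening conditions. Reaching a cleaved fraction f in time t requires k_obs = −ln(1 − f)/t. He can scale the enzyme to that target within the range where rate is proportional to concentration, and confirm it with another time course. That concentration, multiplied by total reaction volume and his waste allowance, gives the amount to order.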